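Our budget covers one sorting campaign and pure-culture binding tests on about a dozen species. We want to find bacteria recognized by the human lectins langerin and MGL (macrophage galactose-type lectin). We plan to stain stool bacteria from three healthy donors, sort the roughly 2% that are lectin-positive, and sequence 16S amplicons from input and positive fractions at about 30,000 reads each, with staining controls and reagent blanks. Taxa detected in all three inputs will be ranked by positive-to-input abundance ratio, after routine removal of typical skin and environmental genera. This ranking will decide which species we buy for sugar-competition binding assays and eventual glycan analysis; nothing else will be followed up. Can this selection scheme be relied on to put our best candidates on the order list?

Let's start with what the ratio measures: a taxon's share of the sorted DNA over its share of the input. With 2% of cells positive, even a completely stained species tops out near fiftyfold enrichment. Sticky cells or passengers in clumps could score well too, but your staining controls catch some of that, and sugar competition should expose the rest. A binder that never reaches the list gets no second chance, though, so how could we lose one?

Take a fully stained species at one cell in 30,000. We'd expect about fifty reads in the positive fraction and one in the input. That input read is missing 37% of the time, so even if every donor carries the species, it passes your three-input rule only a quarter of the time. If one donor lacks it, it's gone regardless. Meanwhile, a common, mediocre binder sails through. And once you buy a pure culture, rarity in stool hardly matters.

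Then there's the genus removal. Sorted fractions contain little DNA, so contaminants really can look enriched. But a name can't tell us where a cell came from. Staphylococci, for instance, can be present in stool, and langerin sits on skin Langerhans cells, so skin organisms are plausible targets. Your blanks give more direct evidence of contamination.

So no, I wouldn't rely on it, because both filters could discard your best candidates. Keep the sort, but build the list from taxa well supported in any donor's positive fraction, judging contamination against the blanks and staining controls instead of by genus. Rank within donors on a lower confidence bound for enrichment, so that zero input reads neither disqualify a taxon nor give it an infinite score, and use agreement between donors to break ties. Then order your dozen.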